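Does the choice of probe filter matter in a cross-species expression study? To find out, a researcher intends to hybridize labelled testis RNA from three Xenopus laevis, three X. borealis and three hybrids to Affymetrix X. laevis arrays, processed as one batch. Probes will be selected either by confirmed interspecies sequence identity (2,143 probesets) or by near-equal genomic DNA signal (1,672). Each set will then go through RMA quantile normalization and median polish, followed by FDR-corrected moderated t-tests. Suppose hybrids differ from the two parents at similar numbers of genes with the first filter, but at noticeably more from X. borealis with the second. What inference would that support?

I'll start with what each filter guarantees. Sequence identity means a probe binds either species' transcript equally well. Near-equal genomic signal only suggests that, because genomic hybridization is noisy, depends on copy number and cross-hybridization, and behaves differently from RNA hybridization. Some mismatched probes will probably pass. If one captures X. borealis RNA at a quarter of the normal efficiency, equal expression would read as 1 in X. laevis, 0.25 in X. borealis and about 0.63 in hybrids. Hybrids would then appear 1.6-fold from X. laevis but 2.5-fold from X. borealis, which is the direction of the supposed asymmetry.

Could quantile normalization be responsible instead? It forces identical intensity distributions, so it would mislead if the true distributions differed substantially. But these are testis samples from close relatives, processed together, with well over a thousand probesets in each set. To explain the disagreement by itself, it would need a large, one-sided expression shift confined to one set, which I think unlikely. It could spread an existing mismatch bias by pushing well-matched X. borealis probes upward, but the cause would still be the probes admitted.

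I also wonder about the filters selecting different genes, since sequence identity favours conserved ones. That could change the overall amount of differential expression. To produce this result, though, the other genes would need to be specifically more X. laevis-like in hybrids. That is possible, but less economical than a mismatch bias that predicts the direction in advance.

I would infer that the probe filter matters enough to change the biological conclusion, and that the extra divergence from X. borealis most likely reflects residual mismatches passing the genomic DNA filter. I would trust the roughly symmetric, sequence-verified result for the genes it covers, and would not take the second result as evidence of X. laevis dominance in hybrids.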